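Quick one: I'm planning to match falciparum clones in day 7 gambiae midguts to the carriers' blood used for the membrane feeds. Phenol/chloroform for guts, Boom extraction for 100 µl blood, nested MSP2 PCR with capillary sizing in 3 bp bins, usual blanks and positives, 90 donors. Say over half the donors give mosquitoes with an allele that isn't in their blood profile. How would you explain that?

Nested MSP2 PCR is competitive, so it reports the abundant clones in a sample and tends to lose those below roughly a few percent of the template. In blood, that template is usually mostly ring stages, and clones that are sequestered at the time of the draw contribute little. Mosquitoes are infected only by mature gametocytes, which take about 10–12 days to develop and can outlast the asexual peak that produced them. By day 7, each successful parasite has multiplied into an oocyst with hundreds to thousands of genomes, in a gut with few competitors.

So I'd explain your result as transmission of clones that were in the blood but below what your typing could detect. Seeing this in over half the donors is quite believable where mixed infections are common, because you are comparing one blood profile with several mosquitoes, and a single extra allele is enough for a donor to count.

The different extractions affect yield but won't change fragment length, and recombination in the mosquito should create new size variants too rarely to explain so many donors. With clean blanks, and with stutter and adjacent-bin calls resolved as usual, I'd accept the alleles as real, especially those recurring in several mosquitoes from one feed.

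Report the proportion of alleles missed as well as the proportion of donors affected, and treat each blood profile as a minimum count of the clones that person can transmit.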